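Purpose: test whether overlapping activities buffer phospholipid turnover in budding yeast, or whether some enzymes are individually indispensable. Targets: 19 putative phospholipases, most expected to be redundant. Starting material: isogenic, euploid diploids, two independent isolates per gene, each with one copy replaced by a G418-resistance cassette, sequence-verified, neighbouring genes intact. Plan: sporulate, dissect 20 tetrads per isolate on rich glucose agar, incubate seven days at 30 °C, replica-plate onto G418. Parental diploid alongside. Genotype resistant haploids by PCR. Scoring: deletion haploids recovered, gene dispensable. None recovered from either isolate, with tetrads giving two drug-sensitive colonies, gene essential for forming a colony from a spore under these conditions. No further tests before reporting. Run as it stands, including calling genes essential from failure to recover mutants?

The call that could go wrong is "essential", so let's see what else would give two sensitive colonies and no resistant ones. An unlinked recessive lethal would kill spores regardless of the cassette, so resistant survivors would still appear. A tightly linked one could fool us, but it would have to be in both independent isolates, and you've verified the replacements and their neighbours. Euploidy removes the worry about starting with unbalanced chromosomes.

Could it be bad luck or poor germination? Forty tetrads contain about eighty deletion spores per gene. General spore death wouldn't remove all eighty while sparing their wild-type sisters. Nor can G418 kill them before they express resistance, because they grow without drug first. If the marker failed, you'd see more than two sensitive colonies per tetrad.

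Then there's a gene needed only for germination, which is plausible for an enzyme that remodels membranes, or a mutant too slow to appear in seven days. Either would undermine a claim that vegetative cells can't live without the gene. But your claim is that it's essential for forming a colony from a spore under these conditions, and that's true in both cases. A plasmid shuffle would answer a further question.

What about a false "dispensable"? Protein inherited from the diploid might support a few divisions, but a visible colony takes around twenty, diluting it about a millionfold. A suppressor or an extra wild-type chromosome would give occasional survivors, which would stand out against the regular two resistant colonies per tetrad, and you're genotyping them anyway. Redundant enzymes should simply score as individually dispensable, which is all your scoring says about them.

None of these breaks the calls as you've defined them. Run it as it stands, and report the essential genes with exactly that wording.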